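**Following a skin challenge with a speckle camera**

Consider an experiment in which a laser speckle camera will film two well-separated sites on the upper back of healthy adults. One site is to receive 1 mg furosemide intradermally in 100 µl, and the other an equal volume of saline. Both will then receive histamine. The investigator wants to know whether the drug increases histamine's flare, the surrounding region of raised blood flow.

A camera cannot tell which injection raised the flow. On the healthy forearm, measured by laser Doppler, this dose makes a flare around twice as large as saline's, unaccompanied by itch or swelling. Reports differ from lab to lab, and the effect is not established for back skin or speckle imaging. If it carries over, comparing the final images would make the drug's own flare look like greater histamine sensitivity.

Begin by filming both pretreatments in a few volunteers with histamine withheld. Record a baseline and ten further minutes, noting itch and swelling separately. Define flare as the contiguous area around the injection above that site's baseline pixel mean plus two standard deviations. Subtract saline from drug within each volunteer.

When the flares agree closely and neither site itches or swells, retain the two-site design. When they diverge, the first thing to try is four conditions, calculating (drug with histamine − saline with histamine) − (drug alone − saline alone). Overlap can hide real sensitisation in this calculation, so report values near zero as inconclusive and clearly positive ones as support.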